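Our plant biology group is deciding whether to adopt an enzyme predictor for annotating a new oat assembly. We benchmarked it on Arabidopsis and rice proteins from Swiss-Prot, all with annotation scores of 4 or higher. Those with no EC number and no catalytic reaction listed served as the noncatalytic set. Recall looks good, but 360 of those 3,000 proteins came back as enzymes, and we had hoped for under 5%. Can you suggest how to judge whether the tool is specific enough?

Hold off on rejecting it, because your 12% may include correct calls. Two empty fields do not show that a protein is noncatalytic, and a high annotation score only means that the entry holds plenty of information.

What you measured is (1 − c)f + cs, where c is the enzyme fraction of your negative set, s is the share of those enzymes flagged, and f is the error rate you care about. In microbial sets, allow for very roughly a tenth to carry catalytic evidence. Support for that figure is limited, and plants may differ, so measure it yourself.

First, export the current names, families, EC and reaction fields, catalytic Gene Ontology terms, qualifiers and cautions for the whole set of 3,000. Look for retired entries in the archives using exact sequence matches.

Second, classify them by ordered rules with the tool's output out of sight. Begin with inhibitors, pseudoenzymes and noncatalytic subunits. Pectin methylesterase inhibitors and inactive receptor-like kinases would both fool a simple name search.

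Third, mark proteins with an explicit EC, reaction or catalytic ontology annotation as enzymes. Those with only a suggestive name, family or tentative statement are likely enzymes. Accept a protein as a nonenzyme only if it has an established noncatalytic role and nothing indicating catalysis. Leave sparse or contradictory records as uncertain. Inspect a handful from every category and adjust the rules.

Fourth, work out each category's size, average predicted probability and percentage called positive. If calls pile up in the two enzyme categories, your benchmark is probably contributing errors, although homology-derived annotations can be wrong in the same way as the tool. Calls among supported nonenzymes count against the predictor.

Finally, record 12% as the rate among proteins lacking enzyme annotation, and compare your target with the nonenzyme rate both excluding and including uncertain proteins. If only the former passes, stay cautious, because well-understood nonenzymes may be easier than much of the oat proteome.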